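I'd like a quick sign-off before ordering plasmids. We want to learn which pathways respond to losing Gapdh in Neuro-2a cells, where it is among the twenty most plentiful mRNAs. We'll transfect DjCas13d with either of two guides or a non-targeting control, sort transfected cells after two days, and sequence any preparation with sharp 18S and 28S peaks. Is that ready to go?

Your last step clears the treatment because one downstream sign is missing. Wherever that sign takes more to produce than the harm itself, some harmful cases get through. Immunologists meet this when a T cell receptor recognises healthy cells yet prompts almost no TNFα. The T cells still release their granules, probably because that takes less stimulation, so a cytokine test alone wrongly clears the receptor.

Sharp rRNA peaks are your negative cytokine test. Cas13d that has bound its target can cut other RNAs without visibly harming ribosomes, and plentiful Gapdh mRNA will activate a lot of it. You could credit Gapdh with pathways that the nuclease disturbed, and both guides could agree.

I would change the order to hfCas13d. Although both are sold on fidelity, DjCas13d can dysregulate hundreds of genes against abundant targets, while hfCas13d generally changes far fewer at similar knockdown. Accept a few points less depletion if necessary. Because experience varies among labs, include an untargeted fluorescent reporter in a pilot and read it before sorting, at 24 to 48 hours. Its targeting to non-targeting ratio should stay near one. Even then, verify your main pathways by a method without Cas13.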